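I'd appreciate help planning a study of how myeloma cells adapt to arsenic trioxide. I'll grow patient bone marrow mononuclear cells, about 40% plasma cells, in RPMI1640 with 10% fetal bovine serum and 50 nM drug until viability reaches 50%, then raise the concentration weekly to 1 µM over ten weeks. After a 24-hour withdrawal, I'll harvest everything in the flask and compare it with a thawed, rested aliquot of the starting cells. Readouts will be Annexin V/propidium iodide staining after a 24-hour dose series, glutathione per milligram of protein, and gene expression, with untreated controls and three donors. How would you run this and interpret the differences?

My first question is which cells will still be there after ten weeks. Primary myeloma cells barely divide in RPMI with serum, and most die within days to a few weeks. Starting with ten million marrow cells gives me four million plasma cells. Even a generous rough half-life of one week leaves only about four thousand. Meanwhile, a few hundred stromal progenitors doubling every four or five days could reach millions or fill the flask, and macrophages can persist alongside them. Stroma may prolong myeloma survival, but it is unlikely to close that gap.

Next I compare drug killing with spontaneous death. Arsenic trioxide generally kills myeloma cells at around micromolar concentrations, so 50 nM is roughly twentyfold too low. The initial fall to 50% viability would mostly reflect culture failure, and most plasma cells would be gone before substantial selection began.

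I also wonder about culture itself changing glutathione and sensitivity. It could, but that drift is probably small beside replacing the cell type. An untreated ten-week flask would lose its myeloma cells too, so it cannot rescue the comparison.

I expect the harvest to be mostly stromal cells and macrophages, or nearly empty. Greater arsenic tolerance, altered glutathione per milligram and sweeping expression changes would then mainly reflect cell composition, and I would not interpret them as myeloma adaptation. I would instead select in an established line such as RPMI 8226 or U266, escalating only after growth recovers, beside passage-matched untreated cells, and retest after one to two drug-free weeks. I would use patient material for 24–72-hour exposures, identifying plasma cells by CD38 and CD138 with light-chain restriction, since dying cells shed CD138, and purifying them for glutathione and RNA. Before committing to any long primary culture, I would count clonal plasma cells weekly in a small pilot.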